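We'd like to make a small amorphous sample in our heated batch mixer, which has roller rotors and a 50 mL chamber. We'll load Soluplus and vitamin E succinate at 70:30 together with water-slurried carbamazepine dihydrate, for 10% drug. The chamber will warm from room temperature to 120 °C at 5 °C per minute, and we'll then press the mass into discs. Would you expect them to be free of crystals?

Think about what each ingredient is doing during that shared warm-up. One passes through a temporary condition while the other is still getting ready. High-energy states drain away with time and heat, so a receiving phase that arrives late gets only the stable end product.

Your dihydrate will spend about eight minutes crossing its dehydration range of 40–80 °C, where it probably loses its crystalline order. A minute or two later it reaches recrystallization, with the polymer unlikely to be properly fluid. I suspect that your discs will contain crystals, making a workable formulation look poor. The evidence comes from twin-screw extrusion, though, and your longer mixing may dissolve more of them.

In an extruder, the answer is to melt the carrier upstream, cool it, and feed the hydrate separately just before intensive kneading. You can follow that sequence in one chamber. Mix the polymer and plasticizer at 140 °C until uniform, then cool the mass itself to 60–70 °C, keeping within your torque limit. Add fully hydrated drug with the rotors already mixing hard. Make a matching anhydrous batch and view both under a polarizing microscope. If the dihydrate still leaves crystals, strengthen the mixing or reduce the loading before raising the temperature.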